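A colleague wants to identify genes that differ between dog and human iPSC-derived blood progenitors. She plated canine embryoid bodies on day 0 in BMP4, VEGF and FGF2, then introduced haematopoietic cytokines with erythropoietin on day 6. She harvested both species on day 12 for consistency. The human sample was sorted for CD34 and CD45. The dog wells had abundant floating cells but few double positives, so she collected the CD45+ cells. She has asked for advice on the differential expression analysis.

The canine sample should be collected again before this analysis proceeds. Under these conditions, dog CD34+CD45+ cells are most evident on days 6–7, when round cells first detach, and can be lost by day 9. CD45+ cells outlast them, while the floating population grows increasingly erythroid. Her comparison would thus set human progenitors against more differentiated dog cells, and maturation genes would pass for species differences. No statistical adjustment can recover a population that was never collected.

She should first run a canine pilot with daily staining from day 5 through day 9, counting plating as day 0 and aggregation as day −1. For floating and adherent cells separately, she should multiply viable cells per well by the double-positive fraction. The early window is based on one protocol and apparently one line, and the best fraction is unsettled.

She should then sort on day 7, or day 6 if the pilot prefers it, even though the cytokines have only just arrived. If she has one booking, platings on three consecutive days can bring cultures to days 6, 7 and 8 together. Any shortfall in RNA should be met with extra wells, since extra days would lose the target.

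It is prudent to retain floating cells during the day 6 change and, unless the pilot suggests otherwise, to pool them with the gently dissociated adherent layer. She should gate live single cells with both markers in both species. CD34 alone would bring in endothelial-like cells.

Finally, she should put some of each sample into methylcellulose and score it after 14 days. The dog cells are likely to give mainly small, primitive-type erythroid colonies, with some macrophage and mixed ones, and should be called primitive-like. She should choose the human comparator by matching stage and colony potential. If the two protocols differ, even well-matched samples cannot separate species effects from protocol effects.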